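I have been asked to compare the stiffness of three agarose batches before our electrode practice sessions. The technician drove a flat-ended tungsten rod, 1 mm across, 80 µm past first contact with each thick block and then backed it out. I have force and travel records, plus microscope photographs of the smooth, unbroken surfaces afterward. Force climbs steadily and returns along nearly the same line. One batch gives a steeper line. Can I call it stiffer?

The surfaces stayed unbroken, and unloading retraced loading. After puncture, I would need crack imaging and a friction check, because blunt tips can form conical cracks and compress the gel, giving slopes tens of times steeper than straight cracks do. Shaft friction can also multiply force. Labs report mixed results there, so anyone going deeper should check their own gel.

Here nothing cracked, and no shaft slid through gel. I will fit the loading slopes, compare them across replicates, and report the consistently steeper batch as stiffer.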